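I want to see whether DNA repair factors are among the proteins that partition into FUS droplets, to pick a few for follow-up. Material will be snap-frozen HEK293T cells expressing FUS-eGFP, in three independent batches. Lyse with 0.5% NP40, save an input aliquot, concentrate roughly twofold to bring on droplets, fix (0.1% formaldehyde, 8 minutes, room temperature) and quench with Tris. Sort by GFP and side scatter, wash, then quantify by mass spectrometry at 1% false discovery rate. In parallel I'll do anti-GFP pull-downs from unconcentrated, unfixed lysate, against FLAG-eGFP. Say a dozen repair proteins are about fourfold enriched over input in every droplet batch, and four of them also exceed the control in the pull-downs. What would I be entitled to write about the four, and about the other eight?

The droplets form after lysis, so proteins can meet FUS that might never do so in a cell. That would undermine a claim about complexes in living cells, but my question is which proteins partition into these droplets, and the assay measures that directly.

Could fixation create the enrichment? Formaldehyde links molecules already in close contact, and 0.1% for eight minutes is mild. Bystanders trapped at their lysate concentration should not come out fourfold enriched over input in three independent batches, so it is an unlikely explanation.

The pull-down asks something different, namely whether association survives washing without droplets or fixative. Weak, multivalent partners often fail that test while partitioning well, so absence there does not count against the eight.

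I can write that all twelve are reproducibly enriched in FUS droplets formed in lysate. The four also co-purify with FUS without induced droplets or crosslinking, directly or through other proteins or nucleic acids, and are my first choices for follow-up. The other eight are droplet-enriched candidates whose association may depend on condensation.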